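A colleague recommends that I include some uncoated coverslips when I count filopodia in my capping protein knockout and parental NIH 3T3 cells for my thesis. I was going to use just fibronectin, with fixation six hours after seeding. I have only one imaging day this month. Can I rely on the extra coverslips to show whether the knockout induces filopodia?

Yes. NIH 3T3 cells without capping protein form numerous filopodia on bare glass, and on poly-L-lysine too. With just fibronectin you would miss that, and see cells dominated by stress fibers and enlarged adhesions.

Put both lines on both kinds of coverslip, in the same serum, and fix them all at six hours. The knockouts come off glass easily, so add and remove every solution slowly. After phalloidin staining, score knockout against parental on each surface. Divide your imaging day among all four groups.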